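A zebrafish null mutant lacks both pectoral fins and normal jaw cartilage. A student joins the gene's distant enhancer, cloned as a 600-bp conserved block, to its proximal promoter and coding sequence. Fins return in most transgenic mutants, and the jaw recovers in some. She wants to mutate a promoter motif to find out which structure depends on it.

Most people would mutate the motif in the construct that already works. To see why that can mislead, consider how a rescue score arises.

Suppose a structure forms when expression in its tissue exceeds a threshold T. The intact construct supplies E, and the mutation leaves a fraction f. Rescue survives only if fE > T.

Failure therefore depends on the starting margin, E/T, as well as on the motif. If the mutation halves expression, a construct starting at 1.2T fails, while one starting at 3T succeeds. Trimming an enhancer can shrink that margin, and patchy jaw rescue hints that it is small. This is only a model, since flanks might contribute binding sites or spacing, but it suggests a procedure.

1. Compare the short block with a fragment carrying several kilobases of native flanks. No length is universally sufficient.
2. Score fins and jaws separately, as rescued fish divided by transgenic mutants.
3. Mutate the construct closest to wild type for both.
4. If both structures fail, retest with longer flanks, and edit the native motif before declaring it essential.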